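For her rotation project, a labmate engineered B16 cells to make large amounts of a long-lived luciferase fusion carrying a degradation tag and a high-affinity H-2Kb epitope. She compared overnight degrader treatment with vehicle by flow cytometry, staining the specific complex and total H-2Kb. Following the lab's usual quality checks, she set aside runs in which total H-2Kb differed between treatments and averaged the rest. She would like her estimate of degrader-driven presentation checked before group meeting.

It is customary to demand an unchanged class I total, but that rule can discard the runs in which degradation worked best. Peptides appear to limit how much class I reaches the surface and stays there. A surge from one abundant protein can thus lift total H-2Kb, and filtering on it may bias her estimate downward. Normalizing to it would also shrink the effect.

She should reinstate those runs provisionally and repeat with allotype-specific H-2Db staining, parental B16 cells and an untagged fusion, all with and without degrader. She should track antigen and staining from 30 minutes to a day, since overnight sampling can miss a peak near two hours. Her estimate is 100 × (1 − untreated/treated), calculated after subtracting stained parental background, with totals shown separately.

Peptide supply is supported when H-2Kb alone increases and only the tagged line responds. Responding parental cells reveal antigen-independent drug activity. Both allotypes increasing solely in expressing cells suggests extra epitopes or target-loss effects.

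Only one macrophage line has shown this rise in total, so B16 totals may still prove flat.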